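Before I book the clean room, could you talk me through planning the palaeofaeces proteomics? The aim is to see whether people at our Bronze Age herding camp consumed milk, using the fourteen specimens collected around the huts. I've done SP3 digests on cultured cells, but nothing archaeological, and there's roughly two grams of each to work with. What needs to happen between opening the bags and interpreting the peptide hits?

Plan around establishing who produced each specimen, because dogs fed whey and suckling livestock can also pass milk proteins. Even a clear human sterol and bile acid profile may not exclude a dog, so shotgun sequence each to a few million reads and compare human, dog and livestock counts, checking damage patterns and gut microbes. I'd pilot three or four, with adjacent sediment and extraction blanks, before committing all fourteen.

Photograph each, remove the outer few millimetres with clean tools, and powder part of the interior. Allow 50 to 100 mg for proteins, 200 mg for host DNA and a few hundred for sterols and bile acids, keeping half untouched. Wear nitrile, avoid wool, and use fresh reagents that have never shared a bench with blocking milk, casein or BSA.

Your SP3 experience transfers well. A reasonable start is 6 M guanidine hydrochloride buffered near pH 8, with 10 mM TCEP and 40 mM chloroacetamide, heated at 95 °C for ten minutes. Mineralised pieces need 0.5 M EDTA first, and you should process that supernatant too. Spin hard, bind with ethanol, wash thoroughly in 80 percent ethanol, digest overnight with about 0.4 micrograms of trypsin, and desalt on C18. Humics are the main nuisance and distort protein assays. If digests stay brown, reduce the input or try a short gel cleanup.

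Ask for high-resolution LC-MS/MS with washes between samples and no BSA standard beforehand. Search human, dog, livestock, plant, gut microbial and contaminant sequences with semi-tryptic specificity, variable deamidation and oxidation, and a 1 percent false discovery rate. Contaminant lists often include bovine milk proteins, so make sure yours aren't silently discarded.

Look especially for beta-lactoglobulin, which humans don't make, and ruminant caseins. I'd want at least two distinct, well-matched peptides per specimen, checked for taxonomic specificity and absent from controls. Deamidation supports age without proving it, and can blur cattle and sheep assignments. Milk in a securely human specimen is good evidence of consumption, while a negative says little, especially if digestive proteins are missing too. If dog DNA dominates despite human lipids, report the specimen as possibly canine and leave it out of the human results. With lipids alone, call the producer unconfirmed.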